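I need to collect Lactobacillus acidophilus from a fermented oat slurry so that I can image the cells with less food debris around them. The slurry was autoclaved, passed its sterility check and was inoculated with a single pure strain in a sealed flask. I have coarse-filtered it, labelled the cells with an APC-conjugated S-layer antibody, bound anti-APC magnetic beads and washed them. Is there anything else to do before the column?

You can go straight to the column. In mixed communities, other species can adhere to the target and be captured with it, which is the reason for adding 0.25% trypsin-EDTA for 15 minutes at 37 °C after bead binding. Your slurry was sterile and received one strain, so there are no other species to release.

Load a conditioned column in the magnet, save the flow-through and wash three times with separation buffer. Remove it from the magnet and elute in 500 µL buffer. Check both fractions for fluorescent cells, then proceed with imaging.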